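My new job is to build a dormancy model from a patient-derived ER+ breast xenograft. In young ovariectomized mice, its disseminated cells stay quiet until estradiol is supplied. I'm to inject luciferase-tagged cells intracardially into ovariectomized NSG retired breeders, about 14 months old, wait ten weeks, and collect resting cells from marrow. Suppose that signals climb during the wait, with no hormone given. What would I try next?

The whole scheme assumes that an off switch found in one set of animals will work in another. But "needs this to grow" describes cells in a certain environment, and I'm changing the environment by about a year of life. If I overlook that, I'll decide that the xenograft has drifted, discard good material, and repeat the experiment with an earlier passage in equally old mice. I might also collect growing cells and call them dormant.

Some FGFR1-amplified ER+ lines do grow in aged hosts without estradiol, and disease can appear in both body and brain despite ovariectomy. The reason hasn't been established, and not every line behaves alike, so for this xenograft it's only a suspicion.

I'd therefore test host age next. One cell preparation would go into four small groups: young ovariectomized mice with and without estradiol, and aged mice with and without ovaries. Growth in the aged groups while the unsupplemented young stay quiet would point to the host. I'd track heads and bodies separately, confirm sites at necropsy, and have humane endpoints for substantial systemic disease in place from the first day.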